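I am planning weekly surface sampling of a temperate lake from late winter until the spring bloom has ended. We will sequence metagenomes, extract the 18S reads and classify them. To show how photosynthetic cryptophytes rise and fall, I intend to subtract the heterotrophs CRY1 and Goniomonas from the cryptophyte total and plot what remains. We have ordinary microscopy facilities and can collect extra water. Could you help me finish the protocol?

Add cell counts, and make them the basis of your curve until the reads have been checked against them.

In spring reservoir water, most cryptophyte reads can carry names such as Cryptomonas and Teleaulax/Plagioselmis while cryptophytes with plastids are almost missing. Cells that bind a cryptophyte probe but show no plastid are abundant at the same time, and before the bloom few of those at the surface are CRY1. Your lake might behave differently, but subtracting two names will not tell you whether it does.

1. Each time you collect DNA, preserve some of the same water in Lugol's solution and store it in darkness.

2. Settle a known volume in a counting chamber. Count and measure the cryptophytes that contain plastids. For each size class, multiply cells per milliliter by mean cell volume, then add the classes and plot this biovolume against date.

3. If you also want to follow the cells without plastids, fix a second portion with Lugol, formaldehyde and thiosulfate. Collect it on 0.8 µm filters within 24 hours and freeze them at −20 °C. Run CARD-FISH, an amplified fluorescent probe assay, with CryptoB for cryptophytes and Cry1-652 for CRY1. Score positive cells for plastids and divide each group by all DAPI-stained eukaryotes.

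4. Choose six to eight dates running from before the bloom to after it. Compare your plastid-bearing counts with the reads left after subtraction, expressing both as shares of the same taxa over the same size range. You will need to count those reference taxa too.

5. See whether the two series rise and fall in proportion, paying particular attention to dates with many reads and few pigmented cells. A disagreement would not by itself reveal its cause.

If the series agree, use the filtered reads for relative abundance and keep making occasional counts. If they diverge, count the remaining bottles and publish the biovolume curve.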